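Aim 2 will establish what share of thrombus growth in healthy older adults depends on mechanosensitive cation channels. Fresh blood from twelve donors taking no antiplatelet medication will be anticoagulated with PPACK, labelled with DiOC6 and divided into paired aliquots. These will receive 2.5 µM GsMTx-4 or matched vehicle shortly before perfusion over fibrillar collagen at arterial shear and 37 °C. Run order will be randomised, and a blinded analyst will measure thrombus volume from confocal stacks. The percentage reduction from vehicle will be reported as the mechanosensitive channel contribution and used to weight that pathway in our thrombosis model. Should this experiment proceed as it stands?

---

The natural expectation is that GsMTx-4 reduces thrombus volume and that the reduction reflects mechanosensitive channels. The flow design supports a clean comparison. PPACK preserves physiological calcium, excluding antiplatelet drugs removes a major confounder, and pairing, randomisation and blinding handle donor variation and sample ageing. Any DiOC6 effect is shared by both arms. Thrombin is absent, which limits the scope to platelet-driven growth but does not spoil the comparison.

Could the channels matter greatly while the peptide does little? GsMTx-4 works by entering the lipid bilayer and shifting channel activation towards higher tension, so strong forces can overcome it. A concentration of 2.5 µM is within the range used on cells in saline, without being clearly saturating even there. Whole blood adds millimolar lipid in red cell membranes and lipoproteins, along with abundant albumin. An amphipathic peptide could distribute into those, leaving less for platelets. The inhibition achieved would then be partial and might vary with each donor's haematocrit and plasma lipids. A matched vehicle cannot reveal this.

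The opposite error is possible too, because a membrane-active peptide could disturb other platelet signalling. Which other route would matter here? Anything that supports thrombus growth and is touched by the peptide would be counted as mechanosensitive. The design cannot name such a target, but limited experimental evidence from platelets points to one. At 2.5 µM, GsMTx-4 cuts calcium responses through the ATP-gated channel P2X1 by somewhat under half. In whole blood, ectonucleotidases keep P2X1 from desensitising, and it helps thrombi grow on collagen.

The reduction from vehicle can therefore overstate the mechanosensitive share. Your model would give mechanical sensing some of the weight that belongs to ATP signalling, and would predict too much benefit from blocking it. Raising the dose to overcome uptake by blood would not separate the two.

I would not proceed as it stands. Split each donor's blood into four solvent-matched arms: vehicle, 2.5 µM GsMTx-4, 1 µM of the P2X1 antagonist NF449, and both drugs. First confirm that NF449 abolishes the calcium response to 10 µM α,β-methylene ATP in washed platelets with external calcium and 0.32 U/mL apyrase.

Then compare both drugs against NF449 alone, so that P2X1 is blocked on each side. Express that loss as a share of both the NF449 volume and the vehicle volume, stating each denominator, and enter it in the model as the P2X1-independent, GsMTx-4-sensitive component.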